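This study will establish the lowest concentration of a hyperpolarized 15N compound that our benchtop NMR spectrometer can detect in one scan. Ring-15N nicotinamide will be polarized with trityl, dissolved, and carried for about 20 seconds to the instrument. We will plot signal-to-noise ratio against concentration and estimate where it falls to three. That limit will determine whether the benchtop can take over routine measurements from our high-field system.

The detection limit depends on how much polarization arrives, so the dissolution medium will be settled first. Neutral buffer seems adequate for a ring pKa near 3.4. Yet there is a setup in which pH 7.5–8 transfer leaves no observable ring signal, even with D2O or a transfer magnet, while pH 12–13 preserves it. Here, such a loss would be mistaken for a poor spectrometer.

Each sample of about 50 mg will be dissolved in 4 mL of pH 13 medium, made in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Dilutions will stay basic. We will not neutralize, since that typically sacrifices about 80% of the polarization and the benchmark does not require it.

Because laboratories report different outcomes, we will first compare neutral and basic dissolutions from one batch, matching EDTA, volume, route and delay, and confirming final pH. The concentration series will run in base unless neutral transfer gives a usable signal at least as strong, and the limit will be reported with its pH and delay.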